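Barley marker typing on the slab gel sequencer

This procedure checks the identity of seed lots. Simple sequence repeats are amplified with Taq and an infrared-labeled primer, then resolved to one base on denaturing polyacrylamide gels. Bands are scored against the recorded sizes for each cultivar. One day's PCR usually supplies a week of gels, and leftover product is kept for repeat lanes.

1. Mix in three volumes of formamide immediately after cycling. Refrigeration alone can let Taq add another untemplated base to A-tailed product, until a band one base longer replaces the correct one.
2. Load a reference aliquot at once, because a fully shifted band looks normal.
3. Limit enzyme and final extension to what removes the band one base short, because both encourage overshooting.
4. Compare untreated and quenched portions after a week, because assays differ in susceptibility.
5. Repeat the PCR if bands have moved, because heating cannot remove the addition.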